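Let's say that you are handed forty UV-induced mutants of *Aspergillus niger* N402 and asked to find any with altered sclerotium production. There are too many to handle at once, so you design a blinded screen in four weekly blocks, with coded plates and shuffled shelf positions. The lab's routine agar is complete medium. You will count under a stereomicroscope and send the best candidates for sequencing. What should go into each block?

Your biggest decision is the agar. Coding and shuffling cannot reveal a lost trait if the parent never shows it. Even plain malt extract agar can leave you with a page of zeros. Put 1% Triton X-100 into that agar, though, and N402 makes sclerotia on all sides of its colonies. You may be tempted to add it to your routine medium, but bench experience tells us that it fails in complete medium, and in minimal medium too.

So pour dedicated malt extract plates with ten millilitres of Triton per litre. Pour a matching set without it, which you will also use for normal growth and conidiation.

Before block one, grow the parent on both. Sclerotia only with Triton means you can start. Sclerotia on both means plain plates may do. With none on either, try potato dextrose or oatmeal agar with 1% Triton, and wait for a responding parent. If the schedule allows no preliminary run, start with the Triton malt extract plates and include the parent.

Now for each block. Take conidia from seven-day cultures into 0.9% sodium chloride with 0.02% Tween 80, and filter. Spread roughly twenty-five to a hundred per nine-centimetre plate, keeping all strains alike. Hide N402 among the coded plates every week, on that week's batch of agar, because the strength of induction shifts between experiments.

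Incubate at thirty degrees with consistent lighting. Look on day six, then on day fourteen for the slow ones. Write down colony size as well as sclerotia per well-separated colony.

When you break the code, compare each mutant with the parent from its own block. A blank, stunted colony may just tolerate detergent badly, so a zero needs both adequate growth and a responding parent. Retest candidates until you have about three independent runs, and sequence those with a consistent change in Triton-induced sclerotium formation.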